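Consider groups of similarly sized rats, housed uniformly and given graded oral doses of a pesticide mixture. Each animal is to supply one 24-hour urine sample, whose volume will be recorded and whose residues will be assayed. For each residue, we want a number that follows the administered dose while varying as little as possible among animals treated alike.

The assay gives concentration C, the collection gives volume V, and amount is A = CV. Hence log A = log C + log V. If volume shifts with dose, conversion changes the dose signal, and both measures should be reported. Otherwise, the choice turns on scatter.

Subtract dose-group means from the three logs, giving a = c + v. Then

Var(a) = Var(c) + Var(v) + 2 Cov(c, v).

The slope from regressing c on v is b = Cov(c, v)/Var(v), so

Var(a) − Var(c) = (1 + 2b) Var(v).

Conversion therefore reduces log-scale scatter only when b is below −0.5. Automatic conversion pictures extra water diluting a fixed amount, which gives b = −1. If concentration is unrelated to volume, b = 0 and multiplying adds noise. Even reduced scatter need not raise linear R².

In practice, for rats housed and dosed this way, most polar metabolites fit dose only a little better as amounts, and the other analytes reportedly fit worse. So estimate b for each residue, try amount where it is clearly below −0.5, and keep concentration everywhere else.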